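A hasty reader would blame Paneth cells for every gut defect in mice whose Atoh1 gene is deleted by the Paneth cell driver Defa4-Cre. Yet older animals also lose other secretory cells throughout the small intestine, possibly because occasional altered stem cells accumulate. A label that singles out one cell type under some conditions can take in others when conditions change.

**Worked case**

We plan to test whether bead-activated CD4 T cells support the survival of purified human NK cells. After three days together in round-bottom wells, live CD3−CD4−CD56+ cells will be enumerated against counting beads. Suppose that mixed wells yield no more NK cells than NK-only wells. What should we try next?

Here too, an identity rule has been carried into new conditions, where it may catch a second population. CD3 corresponds to the driver, and co-culture to ageing, although the mechanism differs: CD3 passes from T cells to NK cells during contact. Because the marker is used to exclude, NK numbers are understated in mixed wells alone, which could conceal a survival benefit.

Roughly 6–40% of the NK cells can become CD3-positive, and many stain dimly for CD4, so change the counting before changing the culture. Check NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash. Divide this batch between the conditions. At harvest, confirm that the dye still separates the populations, and count live CFSE-positive singlets, including those bearing CD3 or dim CD4.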